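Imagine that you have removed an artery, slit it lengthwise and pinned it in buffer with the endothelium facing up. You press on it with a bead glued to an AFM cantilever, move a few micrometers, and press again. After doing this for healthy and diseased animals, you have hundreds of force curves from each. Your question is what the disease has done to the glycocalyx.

Those curves come from a patchwork, since the bead lands sometimes on glycocalyx and sometimes on bare cell. Bare cells often stiffen with depth, which the brush model mistakes for a short brush on a stiff cell. Average everything, and lost coverage looks like thinning. So fit every curve, then sort them with a two-component Gaussian mixture on log length and log deep modulus, checking that two clusters really exist. The long, soft one is covered. Report its share of the curves as coverage, and take length from that cluster alone.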